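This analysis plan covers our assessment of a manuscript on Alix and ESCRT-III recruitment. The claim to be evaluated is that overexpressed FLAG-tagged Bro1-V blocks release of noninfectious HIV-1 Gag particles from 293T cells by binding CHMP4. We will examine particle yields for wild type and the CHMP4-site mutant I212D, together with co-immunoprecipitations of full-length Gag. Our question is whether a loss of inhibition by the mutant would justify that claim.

Bro1-V grips Gag in two places, with Bro1 on nucleocapsid (NC) and the V domain on p6, so a full-length Gag band cannot certify both contacts. In this system, wild type pulls down p6-deleted Gag and I212D does not, although that difference has not been put into numbers. The mutant's continued binding to whole Gag is supported only anecdotally. We will therefore proceed as follows.

1. We will check that the binding controls use the same FLAG-tagged residues 1–702 as the release assay, with wild type binding and the mutant comparably expressed. Controls in isolated Bro1 will not count, because I212D leaves Gag binding intact there.
2. We will request parallel pull-downs of whole Gag, p6-deleted Gag and NC-deleted Gag from matched inputs. Wild type must recover each. Failure of the mutant on either deletion will count as an additional defect, whether direct or indirect.
3. If there is such a defect, we will ask for each contact to be disabled separately in a matched background, alongside an unaltered control that still inhibits release. Persistent inhibition marks a contact as dispensable, as with F676D, which disables the p6 site and leaves Bro1-V inhibitory. If inhibition needs the contact that I212D has lost, this mutant cannot reveal whether CHMP4 matters too.

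Why would a damaged protein pass the ordinary control? One surviving contact can be enough to carry a partner through the washes. Here, I212D probably weakens the NC contact while p6 keeps Gag attached. The loss of inhibition could then reflect missing CHMP4 binding, missing NC binding or both.

We will support the CHMP4 interpretation if the mutant matches wild type on all three Gag forms. If it loses either deletion form, we will call the phenotype confounded and ask that the claim of a CHMP4-only cause be removed.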